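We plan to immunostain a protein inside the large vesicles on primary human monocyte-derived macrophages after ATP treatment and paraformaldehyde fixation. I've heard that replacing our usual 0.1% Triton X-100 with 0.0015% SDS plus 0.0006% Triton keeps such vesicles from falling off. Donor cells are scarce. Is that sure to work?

No. It retains many vesicles on J774A.1 cells given bacterial membranes, but neither detachment nor the remedy is established for yours.

Count vesicles on the same fixed cells by transmitted light before and after staining. Compare PBS, your Triton, and the trace mixture in PBS (8 minutes, room temperature), with identical gentle washes. Keep your Triton if vesicles stay. If PBS loses as many, soften your handling. Switch if the mixture retains more and stains their interiors. If you can't spare cells, use the mixture and report counts as minimums.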